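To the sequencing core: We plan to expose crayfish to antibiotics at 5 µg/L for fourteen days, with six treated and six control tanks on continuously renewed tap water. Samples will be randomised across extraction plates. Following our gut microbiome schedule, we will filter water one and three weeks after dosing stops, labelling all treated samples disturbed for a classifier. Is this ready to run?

Batch effects would be the usual concern, but your randomisation keeps plates from tracking treatment. I am more concerned that a triggered change goes unobserved until well after the trigger is removed. Wherever material is cleared or replaced, such a change may be gone before anyone looks. Tiny clots injected into a rat's brain circulation, for instance, block vessels but vanish within a day, by an unknown route, so a schedule borrowed from mice finds nothing.

Your borrowed schedule comes from the gut, and renewal probably carries off both drugs and suspended bacteria. Your positives could resemble controls, teaching the classifier to raise false alarms.

With carp, the water's shift can fade within a week even though skin remains altered. For crayfish that is a suspicion, which you can test by adding a pre-dose baseline and day 14. Sequence day 14 first, since low doses may take that long to register. Within each date, compare treated and control training tanks by Bray–Curtis dissimilarity and PERMANOVA. Assign the disturbed label only where they diverge, and record dosing history separately.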